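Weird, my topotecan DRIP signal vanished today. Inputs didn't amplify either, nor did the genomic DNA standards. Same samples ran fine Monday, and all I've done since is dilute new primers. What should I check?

The new primer dilution is the likeliest culprit. Since the inputs and genomic standards failed too, this is a qPCR failure, and your DRIP samples are probably fine.

Check for one primer added twice, mismatched pairs, or a dilution slip. A 100 µM stock diluted 1:10 gives 10 µM, and 0.4 µl of each primer in a 10 µl reaction gives 400 nM. Remake the dilutions in fresh nuclease-free water from fully thawed, vortexed stocks. If these were newly ordered primers, also check the sequences and resuspension volumes.

Before using more IP material, run genomic DNA with today's dilution, a fresh dilution, and Monday's primers or another proven pair, each with a no-template control. If only today's fails, discard it and carry on. If the fresh one also fails while the proven pair works, reorder the primers.

If all three fail, try fresh master mix and compare the cycling program with Monday's, especially the hot-start step, dye channel and plate read. Should you still have today's plate, run a few standard wells on a 2% gel, since a band of the right size means amplification worked and detection failed.

Keep the DRIP samples at −20 °C meanwhile, then rerun topotecan, vehicle and inputs together on one plate.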